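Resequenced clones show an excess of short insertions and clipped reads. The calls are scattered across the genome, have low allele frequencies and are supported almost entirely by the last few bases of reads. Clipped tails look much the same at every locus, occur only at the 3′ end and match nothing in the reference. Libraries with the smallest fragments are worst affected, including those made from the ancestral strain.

This looks like adapter read-through. When an insert is shorter than the read, sequencing continues into the adapter, and the aligner either clips it or forces a few bases into a false insertion. That explains the shared 3′ tails, the dependence on fragment size and the affected ancestor.

Confirm it with FastQC's adapter content plot, or compare the tails with your kit's adapter. Then trim the raw reads with fastp, enabling --detect_adapter_for_pe for paired reads, or with cutadapt and the kit's adapter sequences. Discard reads shorter than about 30 to 40 bases, and remap every sample identically. If you see poly-G tails from a two-colour instrument, trim those too.

The scattered calls should largely vanish. For clones, use consensus calling and require support from both strands and from read interiors. You only need new libraries if coverage after trimming is inadequate, roughly below 30-fold. For future preps, fragment less or use a lower bead ratio to remove short inserts.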